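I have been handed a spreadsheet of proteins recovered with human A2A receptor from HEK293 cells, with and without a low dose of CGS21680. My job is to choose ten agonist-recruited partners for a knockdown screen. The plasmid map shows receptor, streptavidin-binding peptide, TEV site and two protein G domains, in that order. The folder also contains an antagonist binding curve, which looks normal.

Before ranking anything, I need to know whether that dose worked. This C-terminal cassette can weaken A2A agonist potency for cAMP around 20-fold, and neither normal antagonist binding nor a long tail excludes that. Real partners could be missing. I will move the cassette to the N-terminus, which preserves signalling despite being short and lacking a signal peptide. Then I will run full cAMP curves on about three clones against untagged lines of similar Bmax. If EC50(tagged)/EC50(untagged) is near one and the maxima agree, I will repeat the pull-down and choose from that.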